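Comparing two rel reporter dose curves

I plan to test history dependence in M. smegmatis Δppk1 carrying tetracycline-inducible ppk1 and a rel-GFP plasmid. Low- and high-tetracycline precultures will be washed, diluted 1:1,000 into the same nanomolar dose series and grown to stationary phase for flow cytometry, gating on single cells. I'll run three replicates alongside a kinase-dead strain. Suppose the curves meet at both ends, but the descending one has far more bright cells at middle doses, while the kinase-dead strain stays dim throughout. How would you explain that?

A cell leaving high tetracycline carries inducer, PPK1, polyphosphate and GFP, so it could initially experience a stronger input than its new dose implies. Washing and dilution remove nearly all the free drug, and intracellular tetracycline, which binds reversibly, leaks out. The cell then divides about ten times before reaching stationary phase, cutting its inherited protein and polymer roughly a thousandfold even without turnover. To explain far more bright cells, that remnant would have to rival fresh production at middle doses, which is unlikely. The curves also meet at the lowest dose, where leftovers should be most conspicuous.

A cell that stopped dividing could keep its old GFP, but it would become a tiny minority as its neighbours multiplied. Stationary phase then brings stresses that can activate rel, but both histories encounter these at the same dose, and the dim kinase-dead strain shows that they are insufficient without PPK1 activity.

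The likeliest explanation is therefore hysteresis in a bistable switch. Polyphosphate supports MprB-dependent phosphorylation of MprA, which promotes its own operon and sigE, and SigE drives rel transcription. At middle doses, a previously induced cell keeps renewing enough active MprA to stay on, whereas a previously uninduced cell usually remains below threshold. Noise switches some cells, giving mixed bright and dim populations. At either extreme only one state is stable, so the curves meet. The kinase-dead result ties the response to catalytic activity, although assigning the memory specifically to MprAB would require breaking that feedback loop.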